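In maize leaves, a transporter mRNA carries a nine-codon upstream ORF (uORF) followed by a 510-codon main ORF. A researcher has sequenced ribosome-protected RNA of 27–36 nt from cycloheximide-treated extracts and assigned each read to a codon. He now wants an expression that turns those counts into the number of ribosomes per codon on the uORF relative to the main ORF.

Each region yields L long footprints and S short ones per codon. The short ones, about 21–25 nt, come from vacant-A-site ribosomes and miss this gel window. Ignoring disomes, occupancy follows L + S = L(1 + S/L), so:

full ratio = measured ratio × (1 + S/L on the uORF) ÷ (1 + S/L on the main ORF).

Because S/L can rise near start codons, the multiplier probably exceeds one for nine codons, perhaps barely. Evidence across laboratories is inconsistent, so collect 20–38 nt and determine S/L in both regions yourself.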